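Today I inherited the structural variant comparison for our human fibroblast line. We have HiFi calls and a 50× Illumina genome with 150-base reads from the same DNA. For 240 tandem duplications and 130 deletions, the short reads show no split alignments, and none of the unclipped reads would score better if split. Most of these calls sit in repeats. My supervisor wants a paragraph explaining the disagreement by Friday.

I could blame identical repeat copies, but an absent signal also results when a distinctive junction is rarely read correctly. That may describe about three quarters of these duplications, so I need two measurements.

First I need trustworthy alleles, because consensus mistakes would fake both novelty and bad sequencing. For variants at least 4 kb apart, I'll assemble allele-separated HiFi reads with 2 kb flanks, requiring one correctly sized event, three or more closely matching spanning reads and no residual variants.

Next I'll align every 150-base breakpoint-crossing window to the local reference, with and without just that variant. The fraction scoring better with it is the expected support (ES).

Then I'll map our Illumina reads to the alleles and count breakpoint crossings free of mismatches and indels, using supported variants as my baseline.

ES below 0.3 means an uninformative junction. ES of at least 0.5 with under five clean reads suggests poor sequencing. If both measures are high, I'll inspect alignment and caller thresholds. Friday's paragraph will give these fractions separately for duplications and deletions, allowing for junctions with both problems.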